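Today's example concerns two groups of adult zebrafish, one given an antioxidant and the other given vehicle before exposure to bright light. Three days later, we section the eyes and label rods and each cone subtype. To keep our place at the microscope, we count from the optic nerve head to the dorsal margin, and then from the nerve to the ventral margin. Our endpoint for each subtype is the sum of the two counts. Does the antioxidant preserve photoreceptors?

Now, starting at the nerve causes trouble when you compare dorsal with ventral damage. The zebrafish nerve sits ventrally, so the central band of injury gets credited to the dorsal side, which can reverse the answer for rods. For that question, you would measure each subtype's lesion from the midpoint of the retinal arc. But look at our endpoint. We add the two sides, and every cell enters the total once, wherever we divide. So count from the nerve as planned, and compare each subtype's totals between groups, with fish as your replicates.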